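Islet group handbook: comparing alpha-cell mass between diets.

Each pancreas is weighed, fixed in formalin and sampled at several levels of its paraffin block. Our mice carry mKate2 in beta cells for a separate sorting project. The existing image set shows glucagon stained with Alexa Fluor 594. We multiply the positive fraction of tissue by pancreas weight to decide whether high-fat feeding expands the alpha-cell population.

1. Hold the mass calculation until the red signal is identified. mKate2 can remain fluorescent in dewaxed sections without retrieval or antibodies, and it shares Texas Red filters with Alexa Fluor 594. Beta cells outnumber alpha cells, so the estimate could be several times too high, and beta-cell growth could pass for alpha-cell growth.
2. Dewax and rehydrate spare sections, then mount with DAPI alone. Include reporter-negative pancreas from each diet, since treatment may alter autofluorescence.
3. Image all intended channels with fixed exposure and display settings. Filled islet cells unique to reporter mice indicate survival. This check matters because the existing evidence is qualitative and comes from airway tissue.
4. Stain fresh sections for glucagon with Alexa Fluor 647. On the old images, a higher cutoff cannot separate similarly bright cells, and masking beta cells may erase neighboring alpha cells.
5. Require almost no thresholded area from reporter-only sections in the new channel, to exclude bleed-through. Verify antibody specificity on reporter-negative pancreas.
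6. Calculate mass as glucagon area ÷ tissue area × pancreas weight, using the new images so that beta cells stay out of the diet comparison.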